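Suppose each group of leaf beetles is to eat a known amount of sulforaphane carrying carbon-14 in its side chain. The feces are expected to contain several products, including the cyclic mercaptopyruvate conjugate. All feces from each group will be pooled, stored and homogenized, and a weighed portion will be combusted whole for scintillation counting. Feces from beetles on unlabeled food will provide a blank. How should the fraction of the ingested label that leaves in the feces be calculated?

Start with what produces a count. Every carbon-14 atom has the same chance of decaying, whichever molecule holds it. The activity in the feces is therefore a sum, T = H + A + R. Here H is the activity in the cyclic mercaptopyruvate conjugate, or hydroxy form, A is that in any of its 4-amino analogue, and R is that in everything else.

Next, consider what handling can do. In cabbage stem flea beetle fecal extracts, the amino form partly converts to the hydroxy form during solid-phase extraction and preparative HPLC, by an amount that has not been measured. This matters when someone reports H alone, or takes the isolated compound's missing cysteine nitrogen as proof of transamination.

Now let any such conversion move an activity x from one form to the other. Both forms keep the labeled side chain, so the total becomes (H + x) + (A − x) + R, which is still T. The unknown cancels. Because these feces are combusted without fractionation, T is the only quantity measured, and it makes no difference whether conversion occurs in these beetles or their stored samples.

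The ordinary calculation follows.

1. Subtract the blank's counts per minute from those of the sample.
2. Divide by the counting efficiency and by the fractional recovery from combustion to get the disintegrations per minute in the portion.
3. Multiply by the mass of the whole homogenate divided by the mass of the portion. This gives T.
4. Express the ingested activity, D, in the same units.
5. Calculate the excreted fraction as T/D for each group, and summarize across groups.

No term depends on which conjugate carries the label or which enzyme made it. Count the whole feces as planned, and report 100 × T/D as the percentage of ingested label excreted in them.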